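One patch on HIV integrase binds both viral RNA and the host protein INI1. I've been reading how mutations intended to remove the RNA contact remove both, so the resulting malformed particles can't be attributed to RNA alone.

The scaffold protein TKS5 is similar. Its standard lipid-binding double mutant fails to reach endosomes, but mostly because one substitution breaks association with a membrane protein. Each time, the function on the mutant's label is blamed for damage that may lie elsewhere.

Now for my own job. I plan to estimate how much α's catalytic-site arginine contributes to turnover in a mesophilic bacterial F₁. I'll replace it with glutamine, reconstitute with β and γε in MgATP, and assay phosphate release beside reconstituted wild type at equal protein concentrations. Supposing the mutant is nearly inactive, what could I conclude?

I too would be assigning a whole defect to one role of a residue, when shared parts tend to fail in several ways. Catalysis is my advertised function, and assembly is the unmeasured one. If the mutant lacks whole rings, I would count missing enzyme as slow chemistry and could overstate the arginine's catalytic contribution.

In one F₁, this substitution gives at most α₂β₂γε. So does AMP-PNP with wild type, whereas ADP and ATPγS give full rings. Apparently the third pair needs no hydrolysis but is easily upset by changes at the site. Findings elsewhere are inconsistent, so each mutant or ligand needs its own check.

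I'll take native mass spectra of both proteins at identical settings, keeping 2 mM ATP and MgCl₂ present, and cross-check by size exclusion. Unless both reach about 378 kDa, I won't attribute the lost activity to catalysis alone.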